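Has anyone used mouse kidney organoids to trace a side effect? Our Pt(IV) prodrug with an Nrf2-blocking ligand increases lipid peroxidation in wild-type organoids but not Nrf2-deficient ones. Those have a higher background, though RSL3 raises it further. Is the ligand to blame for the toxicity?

A flat prodrug response can mean that the drug was never activated. Nrf2 deficiency may slow the reduction that frees both payloads, regardless of background or RSL3 response, so platinum remains a suspect. Add free cisplatin, which needs no reduction. Then compare genotypes over time for total platinum (uptake) and intact prodrug versus freed ligand by LC-MS (release). Only if both match does your result support Nrf2 dependence. Glutathione levels cannot decide this, because protein cysteines can reduce Pt(IV) too. Reports are mixed, so check release in your own organoids.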